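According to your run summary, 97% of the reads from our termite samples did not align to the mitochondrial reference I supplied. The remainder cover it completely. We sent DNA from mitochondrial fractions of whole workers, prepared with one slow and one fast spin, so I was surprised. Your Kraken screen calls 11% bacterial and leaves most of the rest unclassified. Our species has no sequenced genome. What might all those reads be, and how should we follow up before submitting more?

Most of those reads are probably termite nuclear DNA. Much nuclear material can survive one slow spin and pellet with the mitochondria in the fast one, and the nuclear genome is so much larger that even slight carryover dominates. Kraken cannot classify sequences without close relatives in its database. A 3% mitochondrial share is unsurprising for this preparation.

The next likeliest source is the gut community. Bacteria pellet with mitochondria, and 11% is probably an underestimate because many termite symbionts are poorly represented in databases. If yours is a lower termite, gut flagellates may contribute too.

The existing reads can distinguish these. I would assemble the unmapped reads, search the contigs with DIAMOND against proteins including termites, cockroaches, protists and bacteria, and plot GC against coverage in BlobToolKit. Insect hits and repeats would indicate host DNA, while microbes often form separate clusters. If coverage is too thin to assemble, search about 100,000 reads directly, expecting many noncoding host reads to remain unmatched.

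Before preparing more, check mitochondrial depth per sample. At 3%, one million 150-base read pairs gives roughly 550× across a 16 kb genome. An even 50 to 100× is ample for a consensus, so for haplotyping or phylogenetics you probably need no changes. Rare variants need several thousand-fold coverage and care over nuclear copies of mitochondrial genes.

If you do need greater enrichment, use fresh heads and thoraces to avoid the hindgut, and add an intermediate spin to remove more nuclear material. Homogenise gently in cold isotonic sucrose buffer, then spin at 1,000, 6,000 and 13,000 × g for ten minutes each at 4°C, carrying the supernatant forward and collecting mitochondria in the last pellet. The best middle force is uncertain for termites, and too much loses mitochondria, so try 2,000, 4,000, 6,000 and 8,000 × g on a split homogenate. Assay the middle and final pellets by qPCR, and choose the best final mitochondrial-to-nuclear ratio that leaves enough DNA for a library.

For further cleanup, treat the resuspended final pellet with DNase I, stop with EDTA and wash before lysis. DNase needs intact mitochondria, so for frozen workers try the spins alone. If that enriches poorly, or the workers are ethanol-preserved, extract total DNA from heads and legs and sequence deeper instead. Try two or three samples first, comparing mitochondrial, nuclear and bacterial 16S qPCR signals with your original DNA before committing the batch.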